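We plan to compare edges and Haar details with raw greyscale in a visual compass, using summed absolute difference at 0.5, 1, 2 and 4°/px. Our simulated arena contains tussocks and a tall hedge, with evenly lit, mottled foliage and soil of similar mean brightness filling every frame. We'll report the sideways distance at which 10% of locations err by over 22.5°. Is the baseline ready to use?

With filtered images on one side and raw ones on the other, I check whether filtering also removes some large, uniform, high-contrast region. If so, that removal can pass for a benefit of the features. Bright sky is the usual culprit. It probably draws raw matching towards nearby silhouettes, and pixels then need their sky zeroed to compete fairly.

That requires a bright expanse in the picture, and your frames are filled with textured surfaces of similar brightness. There is no sky to burden the pixels or for the filters to erase, and a sky mask would select nothing.

Raw greyscale is therefore a fair baseline for this arena. Run the comparison as written, and credit whichever encoding tolerates the most displacement at each resolution.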